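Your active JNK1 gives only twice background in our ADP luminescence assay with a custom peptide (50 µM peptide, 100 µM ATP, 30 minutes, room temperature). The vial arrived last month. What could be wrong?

Most likely the peptide is a poor substrate. JNK1 relies heavily on a docking motif, so short peptides without one often give little signal. Check also that yours has proline immediately after the target serine or threonine.

To find out, run your peptide beside about 0.2 mg/mL GST-c-JUN or ATF2, with no-enzyme and no-substrate controls and ADP standards. Titrate JNK1 from roughly 1 to 100 nM for 60 minutes at 30 °C.

- If only the protein works, add a JNK docking motif to your peptide or switch substrates. Put the motif about 15 to 40 residues before the site, since sites upstream of it can react very slowly. This may not hold for every sequence, so check the new peptide against the protein. If you must keep your current one, try 200 to 500 µM with more enzyme, subtracting the no-substrate signal.
- If the no-enzyme signal is high, suspect ADP contamination or incomplete ATP depletion. Use ultrapure ATP at 25 µM and allow the full depletion time.
- If both work now, you simply needed more turnover. Aim for 10 to 20% ATP conversion.
- If neither works but the standards do, remake the buffer with 10 mM magnesium chloride, fresh 1 mM DTT and 0.1 mg/mL BSA at pH 7.5, then try an unthawed aliquot.

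A month at −80 °C should be harmless, but refrigeration or repeated thawing can cost activity. If the control protein still fails, send us the lot number, storage history and raw readings so we can look into a replacement.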